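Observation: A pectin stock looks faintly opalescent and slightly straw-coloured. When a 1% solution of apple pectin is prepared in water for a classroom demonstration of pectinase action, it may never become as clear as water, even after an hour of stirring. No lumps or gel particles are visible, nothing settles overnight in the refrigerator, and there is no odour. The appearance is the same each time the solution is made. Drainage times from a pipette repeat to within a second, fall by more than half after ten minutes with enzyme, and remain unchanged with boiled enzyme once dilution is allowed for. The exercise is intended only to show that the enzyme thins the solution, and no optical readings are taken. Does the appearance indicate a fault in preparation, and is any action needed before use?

The appearance is normal, and no action is needed. A 1% apple pectin solution is usually faintly opalescent because its large molecules and small aggregates scatter light, and the straw colour comes from traces of fruit compounds carried through extraction. Further stirring will not make it water-clear.

The absence of lumps or sediment and the repeatable drainage times indicate a well-prepared stock. The large fall with active enzyme, together with no change with boiled enzyme, shows exactly what the exercise is meant to show.

The stock can be used as it is. It is best kept refrigerated, used within a few days and brought to room temperature before the lesson, since cold pectin drains more slowly and warming could be mistaken for enzyme action.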